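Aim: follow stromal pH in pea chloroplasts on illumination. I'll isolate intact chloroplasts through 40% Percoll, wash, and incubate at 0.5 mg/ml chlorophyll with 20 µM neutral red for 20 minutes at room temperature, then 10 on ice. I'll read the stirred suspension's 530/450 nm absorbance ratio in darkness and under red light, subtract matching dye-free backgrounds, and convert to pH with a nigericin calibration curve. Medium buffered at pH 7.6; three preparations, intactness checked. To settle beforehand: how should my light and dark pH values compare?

Neutral red is a weak base, with a pKa of roughly 6.7. Its uncharged form crosses membranes freely, while the protonated form, which absorbs near 530 nm, collects in acidic compartments. Nothing holds it in the stroma.

Could the thylakoid lumen contribute enough to matter? Its volume is small, but in light it falls to roughly pH 6 or below while the stroma approaches 8. That can concentrate protonated dye a hundredfold or more, easily outweighing the volume difference. Dye-free backgrounds won't remove this signal, and nigericin collapses the gradient responsible, so the calibration won't correct it either.

I should therefore expect the 530/450 ratio to rise on illumination and my calculated pH to be lower in light than in darkness, even though the stroma really rises from a little above 7 to about 8. The dark value won't be purely stromal either, since it includes external and membrane-bound dye.

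I'll switch to BCECF-AM, which is cleaved and trapped in the stroma, wash away external dye, and calibrate with nigericin and potassium at the measuring chlorophyll concentration.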